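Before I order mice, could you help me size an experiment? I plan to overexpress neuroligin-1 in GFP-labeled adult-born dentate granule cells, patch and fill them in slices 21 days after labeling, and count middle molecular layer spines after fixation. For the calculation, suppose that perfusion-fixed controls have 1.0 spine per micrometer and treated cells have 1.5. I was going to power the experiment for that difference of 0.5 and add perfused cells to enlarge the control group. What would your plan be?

Leave the perfused cells out of your control group, and plan for about half that difference. These neurons show a little over half the perfused density when filled and fixed in slices. Adding perfused controls would inflate your baseline and could erase the increase, which ordinary counts do detect against filled controls.

Start by multiplying your supposed densities by 0.56, a placeholder until you have your own factor. That gives 0.56 and 0.84 spines per micrometer. The ratio remains 1.5, but the difference is 0.28. Calculate animal numbers from that difference and the between-mouse variability of filled-cell counts. With an unchanged standard deviation you would need roughly three times as many mice, and fewer than that if the spread shrinks too.

For the preparation, cut 300 µm slices in ice-cold solution containing 110 mM choline chloride. Hold cells at −70 mV and fill with 0.5% neurobiotin for more than 5 minutes. Fix for 30 minutes in phosphate-buffered saline containing paraformaldehyde and sucrose. Keep the marker, brightness, time since slicing, fill duration and fixation alike between groups, remembering that the shortfall can appear in excellent fills.

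Early on, check the gap in both control and treated cells of matching age and layer. Stain perfused tissue, unpatched slice cells and filled cells with the same anti-GFP procedure, count at the same depth, and count the neurobiotin signal too. Retraction during slicing or filling is one candidate explanation, and poor visibility of thin spines is another. This comparison tells you whether the deficit follows the slice, the patched cell or the label. Then replace 0.56 with your measured filled-to-perfused ratio, dropping the correction if the counts agree.

Finally, present the treated-to-control ratio with each density identified by preparation. For now, order enough mice for two filled groups and a difference of 0.28 spines per micrometer, plus the perfused animals for the check.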